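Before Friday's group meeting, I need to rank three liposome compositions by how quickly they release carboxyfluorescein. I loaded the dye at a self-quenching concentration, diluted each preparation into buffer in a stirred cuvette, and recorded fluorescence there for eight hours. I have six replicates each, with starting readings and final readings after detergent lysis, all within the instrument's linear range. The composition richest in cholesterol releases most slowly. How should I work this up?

Go ahead with the standard calculation. Slow release can be misleading when cargo must cross a filter or dialysis wall before detection, because vesicles may associate with that barrier. You read fluorescence directly in the cuvette, so there is no separating membrane to compare or extract.

Calculate percent release as 100(F − F₀)/(Fmax − F₀), using the current, starting and dilution-corrected lysis readings, respectively. Fit each replicate's initial slope and compare compositions with confidence intervals. If the difference exceeds the scatter, report the cholesterol-rich liposomes as slowest for this dye and buffer.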